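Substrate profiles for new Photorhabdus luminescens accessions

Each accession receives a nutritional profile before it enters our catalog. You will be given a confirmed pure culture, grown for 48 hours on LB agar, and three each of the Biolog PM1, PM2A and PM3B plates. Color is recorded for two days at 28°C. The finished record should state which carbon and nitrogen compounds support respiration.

1. Suspend cells in ammonium-free M9 salts with 1× Dye Mix A. The standard IF-0a reportedly inhibits Photorhabdus growth and respiration, risking false negatives.
2. Add 0.05% w/v Casamino Acids for carbon plates, because tested strains could not use inorganic nitrogen. Larger amounts can raise the background.
3. Add 20 mM D-mannose instead for nitrogen plates, so that each well supplies the only nitrogen.
4. Before loading, compare both fluids with identical cells, dye and both supplements, because the inhibition report comes from one laboratory.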